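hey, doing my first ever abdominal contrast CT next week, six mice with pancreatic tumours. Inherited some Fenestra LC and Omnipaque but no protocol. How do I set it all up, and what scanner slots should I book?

Start with Omnipaque intraperitoneally to outline the pancreatic tumours, locating them by ultrasound first. Fenestra LC is a next-day alternative. For Omnipaque, I'd book an hour to try one mouse, then three hours on another day for the rest. Check both bottles' expiry dates and that your animal protocol covers the injections.

Have the scanner ready first. Anaesthetise with isoflurane (3 to 4% for induction, 1.5 to 2% for maintenance), with warming and eye ointment. Inject about 250 µl of warmed Omnipaque 300, gently massage the belly and scan 5 to 10 minutes later. Dose one mouse at a time, because the outline fades as the contrast is absorbed.

Start around 50 to 70 kVp with an aluminium filter, 80 to 100 µm voxels and a scan of a few minutes, with respiratory gating if available. Look for a dark mass edged by bright fluid near the stomach, spleen and left kidney. If the outline is patchy, roll the mouse gently and rescan. If you see streaks, dilute the next dose 1:1 with saline.

For Fenestra, book another two to three hours a couple of days later. Give it slowly by tail vein, typically 10 µl/g (check the insert), about 24 hours before scanning. It gradually accumulates in spontaneous KPC tumours, making them patchily bright, and can last six days. Distinguish tumour from liver and spleen by shape and position, and include its dim parts. Uptake in other models is uncertain, so try one known tumour first. If you need the liver too, add a slot about four hours after injection, when metastases appear dark against enhanced liver. Warm the tails first, and discard the emulsion if it has separated or been frozen.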